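How long must I watch before writing "negative"? I've been reading about screens for phages, the viruses that kill bacteria. Scoring often stops when the uninfected culture stops growing. Some phages burst their hosts only afterwards, so they go down as inactive, although a full day's record reveals the killing.

Then there are rat brain slices, which acquire the ability to weaken their synapses over several hours after cutting. Aged tissue takes longer, possibly because of calcium changes, so an age deficit at four hours has largely gone by six. Both methods can turn a difference in pace into an apparent difference in ability.

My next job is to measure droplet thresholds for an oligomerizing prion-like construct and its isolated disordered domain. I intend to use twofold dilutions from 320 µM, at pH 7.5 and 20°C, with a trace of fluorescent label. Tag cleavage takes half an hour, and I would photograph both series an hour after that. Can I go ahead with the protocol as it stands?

I have one observation time for two samples that needn't move at the same speed. It feels fair, but the slices are time-matched too. My isolated domain corresponds to the aged tissue, and the end of digestion, like the end of bacterial growth, marks the finish of the wrong process. I'd put the domain's threshold too high, or find none.

The length of the wait is something I have to know about these proteins. Weakly interacting ones can sit fully cleaved and clear for 10–12 hours and still form droplets, probably because nucleation is slow. My early photographs couldn't even support "greater than 320 µM".

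So I'll seal the chambers as soon as the protease is in, hold them at 20°C, and verify cleavage separately. I'll compare both series at 14 hours, then again at 24, extending the run if either threshold is still dropping.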